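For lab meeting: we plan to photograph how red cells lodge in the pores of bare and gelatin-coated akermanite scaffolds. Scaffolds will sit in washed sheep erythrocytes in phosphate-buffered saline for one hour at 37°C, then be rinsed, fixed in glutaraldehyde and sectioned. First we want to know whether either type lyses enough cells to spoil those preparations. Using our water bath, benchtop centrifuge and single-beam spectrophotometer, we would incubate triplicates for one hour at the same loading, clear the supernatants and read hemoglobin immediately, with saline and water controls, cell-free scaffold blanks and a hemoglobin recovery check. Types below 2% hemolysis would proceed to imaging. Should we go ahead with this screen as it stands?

The decision I need from this screen is narrow: whether enough cells survive an hour with each scaffold to be worth photographing. The screen uses the same loading and duration as the imaging incubation, so it tests the relevant exposure directly.

Akermanite releases calcium, magnesium and silicate and can make the surrounding solution alkaline, while gelatin may slow that release. If the pH shift lyses cells, though, it will do so in the imaging preparation too, so it belongs in the result. I would not want to remove it with extra buffering.

A falsely low reading would matter more. Released hemoglobin could adsorb to the porous ceramic or its coating, or change its absorbance in alkaline solution, making a damaging scaffold look harmless. The recovery check addresses exactly that loss of signal, and reading immediately limits further change. Intact cells lodged in the pores do not distort the calculation, because the water control defines complete lysis of the cells added.

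In the other direction, ceramic fines, calcium phosphate precipitate or dissolved gelatin could add apparent absorbance. Centrifugation removes most particles, and the cell-free scaffold blanks account for what remains. The saline control shows how much lysis comes from handling and the age of the blood. A single-beam instrument is adequate when blanked normally, and hemoglobin absorbs strongly enough for 2% lysis to be measurable at ordinary cell concentrations.

Could cells pass and still look abnormal? They might crenate without lysing, but the photographs will show that, and the screen makes no claim about shape or clinical blood compatibility. Later damage is also of little concern, since the cells are rinsed and fixed at one hour.

I see little risk that this screen would pass a scaffold that lyses enough cells to spoil the preparations. I would run it as it stands and image the types that come in below 2%.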